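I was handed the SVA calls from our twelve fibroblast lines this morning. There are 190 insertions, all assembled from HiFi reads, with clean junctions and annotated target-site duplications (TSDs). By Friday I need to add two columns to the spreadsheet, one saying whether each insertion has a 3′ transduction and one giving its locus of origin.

My reflex is to require 30 bp and one genomic hit, but I would lose real events twice over. Some transductions are only about 9 bp, often just the source's TSD. I'll therefore compare even tiny non-poly(A) leftovers with likely sources, looking for a match that begins at the TSD just past the source's tail. Unrelated flanks will show me how easily that happens by accident, and anything unmatched stays unresolved. Multiple hits may be sibling insertions, so I'll cross off those with a trailing poly(A) or inside an SVA's TSD pair before naming the origin.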